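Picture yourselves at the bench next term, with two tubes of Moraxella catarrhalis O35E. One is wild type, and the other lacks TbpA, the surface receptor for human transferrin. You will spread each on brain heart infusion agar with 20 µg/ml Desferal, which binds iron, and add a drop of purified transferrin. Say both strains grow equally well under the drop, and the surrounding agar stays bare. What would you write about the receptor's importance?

Please don't write that it is dispensable. That pattern is exactly what O35E gives on this agar at 20 µg/ml. At 30–50, the mutant's visible growth disappears while wild type grows fully. Bare agar tells you only that the medium can't feed the cells. You must choose the concentration by where the receptor mutant fails.

Here is how. Make plates at 10, 20, 30, 40 and 50 µg/ml, or only at your working concentration for a quick check. Spread the strains separately, 100 µl each, from log-phase cultures at OD600 0.05. Don't iron-starve them beforehand, because wild type then grows less well. Take iron-loaded transferrin cleaned by size-exclusion chromatography, spot 5 µl at 50 mg/ml, and put buffer next to it. Leave the plates overnight at 37°C in 5% CO2.

You want wild type growing on protein and nothing growing anywhere else. If you see mutant or background growth, go higher. If you lose wild type, go lower. Should no plate distinguish the strains, try a smaller dose or a different preparation, and hold off claiming that the receptor is required.

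When you move on to other knockouts, use both the bottom and the top of your range. O35E missing only CopB, another iron transporter, grows weakly at 30 and fails at 40–50, so the top alone would make it look essential. Weak growth where the receptor mutant fails suggests a supporting role. Include human lactoferrin, since trouble with both proteins points toward a shared function.

Yes, at the back? "What's actually feeding the mutant, and would that change your advice?"

We know its growth at 20 needs CopB, and that at 10 it grows even without CopB. Whether the iron comes out of transferrin itself or travels loosely bound in the preparation is unsettled. The advice holds in both cases, because you directly test whether cells can manage without the receptor. Use the plates where they can't and wild type flourishes.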